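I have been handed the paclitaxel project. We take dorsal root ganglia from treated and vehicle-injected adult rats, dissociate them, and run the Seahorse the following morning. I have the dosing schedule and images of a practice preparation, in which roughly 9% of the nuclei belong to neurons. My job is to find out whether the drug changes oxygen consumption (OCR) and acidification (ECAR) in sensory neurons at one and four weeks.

My main decision is whether to purify. With so many glia, which are reputedly glycolytic, I could easily credit them with half the ECAR. Yet in these overnight cultures they can add very little to either rate, probably because the neurons are so much bigger. Purifying could cost me the largest neurons for no benefit. The evidence is narrow, so I will measure the other cells directly.

I will spin the suspension through 15% bovine serum albumin, resuspend in medium with 10% serum and cytosine arabinoside, and seed bare assay plastic. Soon afterward, I will rinse sister wells repeatedly with medium. Most neurons should come off while the other cells hold on. A coating could spoil this, and I need a stained pilot to settle the delay and number of rinses.

Next morning, rinsed and mixed wells will run together with identical injections. Then I will fix them, stain with NeuN and DAPI, and count the measured area. A quiet well tells me nothing unless plenty of non-neuronal cells are still there.

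Using background-corrected rates per well, their share is (rinsed rate / mixed rate) × (non-neuronal count in mixed wells / non-neuronal count in rinsed wells). I need it for OCR and ECAR, both resting and stimulated. Leftover neurons will inflate it. Rinsing may also remove satellite glia, and glia may act differently alone.

I will check paclitaxel animals too, in case the drug activates glia. If the share is too small to explain the drug effect, I keep the mixed preparation. Otherwise, I enrich or report mixed-culture results.

Each treated rat will be prepared, plated and analyzed as a pair with a vehicle rat. I will normalize to total nuclei and confirm similar neuronal proportions at both timepoints, since slipping from 10% to 8% could alone lower rates by about a fifth.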